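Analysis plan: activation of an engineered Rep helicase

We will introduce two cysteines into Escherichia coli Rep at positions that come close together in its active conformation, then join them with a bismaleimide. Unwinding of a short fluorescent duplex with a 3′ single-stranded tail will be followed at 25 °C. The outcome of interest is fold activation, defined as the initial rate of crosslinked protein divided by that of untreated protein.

An activation ratio shows the full effect of locking only if the protein in its denominator is unlocked. In Geobacillus stearothermophilus PcrA N187C/L409C, the engineered cysteines spontaneously form a disulfide that locks untreated enzyme. That mutant drives amplification near 65 °C in 10 mM dithiothreitol (DTT) and is inhibited only above roughly 50 mM. Our protein, assay and temperature differ, so we will check for the effect and find our own dose.

The potential error is large. Assuming that activities add linearly and both locks work equally well, a baseline with locked fraction f has the rate fL + (1 − f)U, where L and U are the locked and unlocked rates. Apparent activation then cannot exceed 1/f, or twofold for a half-locked baseline.

1. We will split one preparation. One portion will be reduced, cleared of reductant and immediately mixed with bismaleimide.
2. We will assay both portions at the same limiting concentration in 0, 10, 50 and 100 mM fresh DTT.
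3. We will plot rate against dose and select the dose that most suppresses untreated Rep while sparing crosslinked Rep. An equal decline in both will not count as unlocking. If no dose separates them, we will try a single-cysteine variant as the denominator.
4. For pretreatment, we will first try 100 mM DTT at pH 8 for 30–60 minutes at room temperature. Both assays will contain the selected dose, since disulfides can reform.
5. Before describing any sample as fully reduced, we will acid-quench it, alkylate it under denaturing conditions and examine it by mass spectrometry with oxidized and reduced standards.

Our primary result will be the ratio against the baseline established in this way, with both rates measured in the same buffer.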